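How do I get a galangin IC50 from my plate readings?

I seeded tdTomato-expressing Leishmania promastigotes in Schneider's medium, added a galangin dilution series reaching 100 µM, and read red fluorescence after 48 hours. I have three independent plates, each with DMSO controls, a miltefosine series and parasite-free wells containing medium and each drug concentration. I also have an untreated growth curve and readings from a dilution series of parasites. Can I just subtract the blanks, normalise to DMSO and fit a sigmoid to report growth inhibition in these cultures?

Yes, that is the right analysis for these plates.

Galangin does cause trouble when the parasites are inside macrophages. There, flavonol aglycones at tens of micromolar can produce red background that persists through washing and blank subtraction, probably because compound stays associated with the cells. The IC50 then has to come from counting stained amastigotes. You have free promastigotes in medium, with no macrophages to retain the compound, and fluorescence is usable for galangin in that format.

Proceed as you planned:

1. Use your growth curve and parasite dilutions to confirm that the controls were still growing at 48 hours and that their readings lie in the linear range.
2. From each culture well, subtract the mean of the parasite-free wells at the same concentration on that plate. Correct the DMSO controls with their own blank.
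3. Convert each corrected reading to percent inhibition with 100 × (1 − treated signal/DMSO signal), using the mean DMSO value from the same plate.
4. Fit inhibition against log concentration by nonlinear regression. A four-parameter logistic curve is the usual choice. Quote an IC50 only if you have points on both sides of 50%. If inhibition never gets that high, report the IC50 as greater than 100 µM.
5. Analyse miltefosine in the same way and compare it with your lab's usual range as a routine check on each run.
6. Fit the three plates separately, then report the geometric mean IC50 with a measure of spread. State the exposure time, starting density and final DMSO concentration.

Label the result as a promastigote IC50, since it establishes neither potency against intracellular amastigotes nor the reliability of fluorescence in infected macrophages. For the growth inhibition you are asking about, the readings you already have are enough.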